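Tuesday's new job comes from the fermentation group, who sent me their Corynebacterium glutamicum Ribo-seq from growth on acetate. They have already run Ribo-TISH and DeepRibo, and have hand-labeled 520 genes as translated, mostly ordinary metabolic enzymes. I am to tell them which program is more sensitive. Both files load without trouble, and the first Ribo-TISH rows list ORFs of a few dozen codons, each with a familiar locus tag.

A few dozen codons is far too short for enzymes that usually run to hundreds. These are probably the nested fragments Ribo-TISH tends to produce in bacteria. They can carry the correct stop codon, so that alone earns no credit from me.

My hit criterion will be one same-strand ORF spanning at least 70% of the coding region, with at least 70% of itself inside that region. I'll compute hits/520 for both programs, then redo it at 1% and 90% each way. A program that looks good only at 1% is probably truncating genes, which I can confirm on the tracks.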